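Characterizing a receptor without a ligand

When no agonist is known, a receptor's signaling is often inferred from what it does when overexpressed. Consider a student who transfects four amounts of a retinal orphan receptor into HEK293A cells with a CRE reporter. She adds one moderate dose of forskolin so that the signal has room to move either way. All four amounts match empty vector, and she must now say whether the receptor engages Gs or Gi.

Her experiment excludes neither. The reporter registers the balance of stimulation and inhibition, and adding more of a receptor that engages both strengthens both. Background cyclase activity shifts that balance, so one receptor may appear stimulatory, silent or inhibitory.

She should measure receptor-to-vector ratios under matched conditions with no forskolin, a submaximal dose and a high dose, initially 5 and 50 µM. An increase that becomes a decrease suggests dual coupling. She should then block Gi with pertussis toxin to uncover stimulation, and separately use Gαs/olf knockout cells to uncover inhibition, verifying each intervention with known receptors.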